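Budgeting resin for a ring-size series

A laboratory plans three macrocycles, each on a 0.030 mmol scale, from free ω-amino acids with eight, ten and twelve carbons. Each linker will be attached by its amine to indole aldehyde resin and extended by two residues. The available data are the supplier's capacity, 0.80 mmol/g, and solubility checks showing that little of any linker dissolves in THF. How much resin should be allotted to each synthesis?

The required mass depends on the loading achieved, which the supplier's capacity cannot predict. Loading in turn depends strongly on how water is removed during attachment. These linkers react in 3:2 acetic acid/methanol, where trimethyl orthoformate seems the natural dehydrant. However, plentiful 3 Å molecular sieves roughly triple the loading and cut resin demand accordingly. This ratio is not well established across chain lengths, and small paired reactions can test it.

For each 150 mg of resin, combine 5 g of sieves, 5 mL of anhydrous methanol and 20 equivalents of linker predissolved in 7.5 mL of glacial acetic acid. After 18 hours of shaking at 37 °C, separate the suspension from the sieves. Reduce for 18 hours at room temperature with methanolic NaBH3CN (30 equivalents), venting hydrogen and any HCN in a hood and segregating cyanide waste.

Wash away dust, protect with Fmoc-OSu, then wash and dry. Treat a weighed sample with piperidine and read absorbance A at 301 nm in a 1 cm cell:

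Loading (mmol/g) = A × volume (mL) × dilution factor / (7.8 × sample mass in mg).

Dividing 0.030 mmol by each batch's loading gives the grams of loaded resin required.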